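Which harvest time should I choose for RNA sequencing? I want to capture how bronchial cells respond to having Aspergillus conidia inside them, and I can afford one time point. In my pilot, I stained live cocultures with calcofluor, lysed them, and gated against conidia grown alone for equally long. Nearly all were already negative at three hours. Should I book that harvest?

Wait, because you could be sequencing cells that have engulfed almost nothing. Conidia can stain faintly while merely resting on epithelium, and controls grown alone cannot show this.

Repeat the time course with prelabeled conidia, including later harvests. Fix, label host membranes with fluorescent wheat germ agglutinin, and acquire full-depth confocal z-stacks. Count a conidia as inside only when side views show complete enclosure. Choose your harvest using 100 × inside / (inside + attached). If uptake stays low, bulk RNA will largely reflect exposure to external conidia.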